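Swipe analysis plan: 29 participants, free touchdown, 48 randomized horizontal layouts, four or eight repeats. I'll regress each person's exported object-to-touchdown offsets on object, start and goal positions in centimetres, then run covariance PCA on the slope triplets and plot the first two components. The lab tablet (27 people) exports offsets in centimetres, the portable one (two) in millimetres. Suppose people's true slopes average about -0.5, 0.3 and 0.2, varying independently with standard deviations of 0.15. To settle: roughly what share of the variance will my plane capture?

The units need attention first. With positions in centimetres and offsets in millimetres, the two portable users' slopes will come out ten times too large, near (-5, 3, 2). Could two people out of 29 really determine the plane? Covariance PCA weights squared distances, and they will sit about 5.5 slope units from a cluster whose standard deviation is only 0.15, so they could.

That separation contributes a variance of roughly (2/29) × (27/29) × 5.5², or about 2. Their individual scatter is also multiplied by ten, bringing the total to roughly 2.5. The first component will point towards the pair, and the second will mostly follow the difference between them. Since a plane can pass through both points and the centre of the main cluster, little remains outside it beyond the other 27 people's variance along one axis, about 0.02. The plot would look almost perfectly planar because of an export setting.

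The true slopes vary equally and independently in three directions, so there is no preferred plane. Any two perpendicular axes hold two thirds of the population variance. PCA will do somewhat better in a sample of 29 because it picks the directions that happen to vary most.

I'll divide the portable offsets by ten before fitting. As written, the plan would give a spurious share of roughly 99%; with the units corrected, I should expect roughly 75–80%.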